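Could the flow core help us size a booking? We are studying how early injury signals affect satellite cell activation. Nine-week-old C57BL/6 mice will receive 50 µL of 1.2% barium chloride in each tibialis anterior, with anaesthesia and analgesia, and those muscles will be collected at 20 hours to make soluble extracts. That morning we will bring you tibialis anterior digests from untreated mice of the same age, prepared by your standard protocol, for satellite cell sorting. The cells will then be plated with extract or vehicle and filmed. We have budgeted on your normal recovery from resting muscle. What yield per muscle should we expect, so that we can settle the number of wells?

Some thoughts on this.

The main concern for yield would be sorting from injured muscle. At 20 hours after barium chloride, necrotic debris, infiltrating leukocytes and changes in the satellite cells could all make a resting benchmark misleading. Here, however, the injured muscles are used only for extracts, and the sorted cells come from untreated mice.

Injury can also alert satellite cells in distant muscles, which would matter if the donors were the opposite legs of injected animals. Separate untreated donors remove that concern. At nine weeks, the mice are young adults, so neither the abundant progenitors of early growth nor the decline of old age should shift recovery much. The digests follow the core's own protocol, making its usual figures the appropriate reference, provided those figures are for tibialis anterior. A count from pooled hindlimb muscle would be far higher.

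Residual barium in the extract could affect the cells in a way that vehicle does not, and normal muscle proteins could too. These bear on interpreting the films, but the extract is added after sorting and cannot alter the number recovered.

Nothing in the design gives a reason to discount normal resting recovery, so the booking can go ahead as budgeted. A reasonable expectation is a few thousand sorted satellite cells per tibialis anterior, roughly 2,000 to 5,000. Confidence that the usual yield applies is high, while that numerical range is approximate and depends on digestion and gating, so the core's own per-muscle figure should take precedence. Set the well count from the lower end. At 2,000 cells per muscle and 500 per imaging well, for example, each donor mouse would supply about eight wells from its two muscles.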